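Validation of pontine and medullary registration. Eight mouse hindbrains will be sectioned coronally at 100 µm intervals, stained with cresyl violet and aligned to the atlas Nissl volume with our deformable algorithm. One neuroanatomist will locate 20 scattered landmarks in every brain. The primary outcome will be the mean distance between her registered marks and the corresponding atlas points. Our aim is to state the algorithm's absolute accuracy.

Taken alone, this outcome could make the algorithm look much worse than it is. On accurately registered, atlas-simulated hindbrain, expert placement error can be roughly fourfold the algorithm's. Its share in real tissue is less certain, and repeated annotation cannot detect a steady bias.

We will therefore reslice the atlas obliquely, exclude partial end slices and retain one slice per 100 µm. Each will receive a random rotation below 2.5°, shifts below 10 pixels per direction at 25 µm per pixel, a warp from a real registration and altered contrast. All transforms will be saved and withheld from the neuroanatomist. She and the algorithm will each process this stack and be scored against the true mapping.

We will tabulate annotator, algorithm and combined errors, describing the algorithm's as probably optimistic. The real outcome will be labelled combined error. If it far exceeds her simulated error, we will inspect overlays, and if it falls clearly below, we will revise the simulation. If the two are similar, we will conclude that annotation probably limits the measurement.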